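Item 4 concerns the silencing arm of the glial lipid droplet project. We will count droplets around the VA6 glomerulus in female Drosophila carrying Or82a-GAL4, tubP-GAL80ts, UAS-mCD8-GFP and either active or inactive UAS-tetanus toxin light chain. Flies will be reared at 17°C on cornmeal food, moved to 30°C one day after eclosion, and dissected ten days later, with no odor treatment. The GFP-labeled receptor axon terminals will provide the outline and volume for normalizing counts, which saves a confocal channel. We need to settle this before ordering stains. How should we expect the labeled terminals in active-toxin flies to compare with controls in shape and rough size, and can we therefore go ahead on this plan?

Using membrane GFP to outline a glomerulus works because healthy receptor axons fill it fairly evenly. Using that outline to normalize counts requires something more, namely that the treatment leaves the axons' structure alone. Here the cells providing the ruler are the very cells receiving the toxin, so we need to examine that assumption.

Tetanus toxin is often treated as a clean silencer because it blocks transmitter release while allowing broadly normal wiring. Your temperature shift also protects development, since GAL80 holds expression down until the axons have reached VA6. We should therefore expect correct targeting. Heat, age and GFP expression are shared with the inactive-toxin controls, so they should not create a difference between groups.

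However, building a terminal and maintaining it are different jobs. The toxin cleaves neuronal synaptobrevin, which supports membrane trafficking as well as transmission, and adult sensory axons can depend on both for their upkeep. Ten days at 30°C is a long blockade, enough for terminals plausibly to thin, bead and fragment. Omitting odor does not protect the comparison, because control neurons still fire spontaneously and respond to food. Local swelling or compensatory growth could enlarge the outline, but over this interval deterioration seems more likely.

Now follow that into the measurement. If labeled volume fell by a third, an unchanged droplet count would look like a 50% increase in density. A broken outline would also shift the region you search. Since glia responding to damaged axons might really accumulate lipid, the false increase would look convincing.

When the flies reach 30°C, GAL80 releases GAL4 and the neurons make toxin continuously until dissection. Any injury from that exposure reaches the glia however we draw the outline. Do we need so much toxin for so long? It is an enzyme, so a little may block release, and a cooler, shorter shift should deliver less.

Age matters too, though nothing above predicts it. It has simply been observed experimentally that young adults are more vulnerable, and the evidence for any particular schedule is thin. A few GFP-labeled brains would show how your axons fare.

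Expect correctly targeted terminals with a substantial risk of beading, fragmentation and probably reduced labeled volume, so do not go ahead as written. Hold adults for about eight days at 17°C, then induce at 27.5°C for about four. Before ordering stains, score a small batch for axon integrity against inactive-toxin controls, since damage may only be reduced, and confirm that the milder induction still blocks transmission.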